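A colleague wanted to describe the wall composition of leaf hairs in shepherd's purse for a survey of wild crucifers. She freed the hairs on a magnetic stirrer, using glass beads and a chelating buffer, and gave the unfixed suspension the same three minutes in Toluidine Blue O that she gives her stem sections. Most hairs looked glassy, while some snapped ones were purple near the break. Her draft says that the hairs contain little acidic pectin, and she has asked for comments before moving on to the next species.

The draft's conclusion does not yet follow, because three minutes is a timing for cut tissue. In Arabidopsis, whole trichomes released by gentle stirring stay mostly pale for the first few minutes and turn pink-purple by about an hour, whereas vortexed ones colour within 5 minutes. The likely explanation, though unproven, is that damage admits the dye. Purple at the breaks suggests that the same thing may be happening here.

She should repeat the work with a much longer incubation. The Arabidopsis timing is based on qualitative evidence and cannot be assumed for shepherd's purse, so she needs to find her own.

She should first fix one stirring speed and duration for all samples, and vortex an extra batch as a positive control for the dye. For each tube, she should combine 20 µL of rinsed hairs with 20 µL of 0.02% (w/v) aqueous dye, close the lid, and leave it in darkness at room temperature. Tubes should be read at 5, 30, 60 and 120 minutes, with the hairs mounted in water under brightfield.

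Every whole hair should be recorded as pink-purple, blue-green, mixed or faint/unstained, and each category expressed as a share of all hairs examined. Counting just the coloured hairs or their broken ends would risk describing breakage. Clumps stuck to the hairs are probably leaf debris and can be disregarded.

Her working time is one at which the stained share has reached a plateau. If many hairs are still pale at two hours, she should continue the incubation. Each further species needs this check, and species that she compares directly should share a time that is long enough for all of them.

Finally, she should try Ruthenium Red as independent evidence of pectin. Only if both stains remain weak should she consider low pectin or extraction by the chelator. For now, the sentence should come out of the draft.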